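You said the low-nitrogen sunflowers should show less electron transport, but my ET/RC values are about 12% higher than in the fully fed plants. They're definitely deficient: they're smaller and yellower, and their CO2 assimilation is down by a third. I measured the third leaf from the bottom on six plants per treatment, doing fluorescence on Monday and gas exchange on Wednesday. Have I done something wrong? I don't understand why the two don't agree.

Probably not, and I should have specified electron transport per leaf area. ET/RC is per active reaction centre in a dark-adapted leaf. Nitrogen-starved leaves usually have fewer centres, so each can handle more while total assimilation falls. Paler leaves also let the pulse penetrate further, raising the value.

1. Check your existing data. Higher ABS/RC with lower RC/CS would fit this explanation. With six plants, also check whether 12% exceeds the scatter.
2. Repeat on the youngest fully expanded leaf, since lower leaves senesce early under low nitrogen. Take both measurements on the same patch, on the same morning.
3. For a direct comparison, measure light-adapted ΦPSII during gas exchange and calculate ETR, allowing for the yellower leaves' lower absorptance. That is the value I'd expect to fall.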